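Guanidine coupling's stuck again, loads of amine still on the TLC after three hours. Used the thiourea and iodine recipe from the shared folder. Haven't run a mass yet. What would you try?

My best bet is too little active iodine, especially from an old stock. Run a quick mass, since polar guanidine can pass for amine on TLC, and co-spot both starting materials.

- If thiourea remains, add 0.5 to 1 equivalent of freshly dissolved iodine with twice as much base. Try an aliquot first and check after 20 minutes.
- If it stays brown and stalled, or your amine is a salt, add 2 more equivalents of base, since HI ties up the amine.
- If the thiourea is gone, look for urea (16 below the thiourea mass), which points to water. Add more thiourea, iodine and base in dry solvent.
- If your base is tetramethylpiperidine, it can compete with secondary amines like morpholinos for the carbodiimide. Look for thiourea plus 107, and if present, rerun with N-ethylmorpholine (try 10 to 20 equivalents).

Failing that, wash with thiosulfate, recover the amine and try EDC hydrochloride and DIPEA (2 equivalents each) in dichloromethane, provided your thiourea is acyl or carbamate activated.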